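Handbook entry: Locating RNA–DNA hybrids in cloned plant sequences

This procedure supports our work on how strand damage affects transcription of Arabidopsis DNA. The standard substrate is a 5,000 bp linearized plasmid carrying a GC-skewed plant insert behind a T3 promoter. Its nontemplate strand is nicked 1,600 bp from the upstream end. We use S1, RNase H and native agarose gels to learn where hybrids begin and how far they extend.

Fragments arise when RNA displaces the nicked strand and that strand folds up, probably into ordinary hairpins. RNA protects the template until RNase H removes it, leaving a gap that S1 can cut. Expecting RNase H to erase cleavage would therefore make you reject real hybrids.

1. Predict folding of the displaced DNA, because weakly folding flaps may simply reanneal.
2. Establish near-complete nicking, because intact molecules dilute the signal.
3. Select an S1 dose that nearly spares untranscribed, nicked substrate, because bare nicks are also targets.
4. Run all sixteen combinations of nicking, transcription, RNase H and S1, because strong gap cleavage should need all four.
5. Deliver the two nucleases simultaneously, because a delay may let gaps close.
6. Size the products to locate the hybrid. The discrete 1,600 bp fragment ends at the nick. Subtract the smear's size from 3,400 bp to estimate hybrid extent. Expect much DNA to stay uncut.
7. Check that RNase H abolishes the S9.6 supershift, because leftover structure need not contain RNA.

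This behavior is documented for only one region in vitro, so repeat the controls for every insert.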